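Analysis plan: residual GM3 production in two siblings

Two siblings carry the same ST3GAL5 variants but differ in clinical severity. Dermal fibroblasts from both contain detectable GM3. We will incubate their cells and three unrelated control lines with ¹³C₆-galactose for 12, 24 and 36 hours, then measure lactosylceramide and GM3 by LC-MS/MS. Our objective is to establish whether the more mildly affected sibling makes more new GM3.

Even in glucose-rich medium, most labeled fibroblast GM3 and lactosylceramide carries two heavy hexoses, because UDP-galactose and UDP-glucose interconvert. We will consequently sum M+6 and M+12 (+6.02 and +12.04, singly charged).

Cultures will retain 25 mM glucose alongside 2.5 mM tracer. Contrary to dilution arguments, reduced-glucose and glucose-free DMEM reportedly depress labeling sharply, which could hide residual synthesis. As this effect is unquantified, any change must await a 24-hour, fixed-tracer check of labeled amount and fraction at 0, 5 and 25 mM glucose.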